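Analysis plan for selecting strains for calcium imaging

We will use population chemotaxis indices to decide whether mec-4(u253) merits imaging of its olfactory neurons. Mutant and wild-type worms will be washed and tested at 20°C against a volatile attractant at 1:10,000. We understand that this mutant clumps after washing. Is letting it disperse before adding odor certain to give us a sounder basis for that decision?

Most investigators would add odor immediately, during the mutant's roughly 15 minutes of clumping. Waiting is workable, but it has no demonstrated advantage: clumping may depress the index as the gradient fades, or simply postpone arrival.

Both strains will receive 15 minutes without odorant or azide. Once dispersal is confirmed, we will spot odorant and solvent, adding azide 5 minutes later. After a common interval exceeding two hours, we will calculate (odor − control) / (odor + control) and the fraction trapped. Imaging will proceed if the mutant shows a consistent deficit under this schedule.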